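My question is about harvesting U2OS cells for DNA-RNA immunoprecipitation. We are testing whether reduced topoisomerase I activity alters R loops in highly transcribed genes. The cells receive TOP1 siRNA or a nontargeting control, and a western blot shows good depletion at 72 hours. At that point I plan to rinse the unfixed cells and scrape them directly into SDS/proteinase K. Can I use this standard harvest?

Yes, lyse them directly. The harvest needs changing when a reversible poison such as camptothecin has trapped Top1 on cut DNA. Detergent then leaves lasting nicks that probably allow hybrids to unwind, so those cells need roughly 15 minutes without drug beforehand.

Your siRNA lowers the amount of enzyme without trapping it, so there is no buildup of complexes waiting to reseal. Process both groups together, confirm RNase H sensitivity, normalize percent input to a hybrid spike-in, and report knockdown relative to the nontargeting control.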